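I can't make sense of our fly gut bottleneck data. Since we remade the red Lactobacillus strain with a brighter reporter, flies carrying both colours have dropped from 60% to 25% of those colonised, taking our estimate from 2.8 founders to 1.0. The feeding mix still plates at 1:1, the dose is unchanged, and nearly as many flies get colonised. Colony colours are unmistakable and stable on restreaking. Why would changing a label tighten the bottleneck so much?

It probably hasn't. More likely the new red strain establishes or persists poorly, perhaps from reporter burden, breaking your estimate's assumption that each colour supplies half the founders. A 1:1 feed doesn't guarantee that, and imbalance makes two-colour flies rarer, mimicking a tighter bottleneck. A true drop from 2.8 to 1.0 founders should cut colonisation from about 94% to 64%.

Split your single-colour flies by colour. Mostly green means a red handicap. Then estimate each colour separately as -ln(fraction of all flies lacking it), and green should still be near 1.4. Add the two for total founders, and report red's share. An even split would instead suggest a changed fly batch or sampling too few colonies.

To confirm, compete old and new red against green in the same fly batch, plating the food at the end to catch losses there. If new red loses, try an independent clone in case it acquired a mutation, then a weaker promoter or the old reporter.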